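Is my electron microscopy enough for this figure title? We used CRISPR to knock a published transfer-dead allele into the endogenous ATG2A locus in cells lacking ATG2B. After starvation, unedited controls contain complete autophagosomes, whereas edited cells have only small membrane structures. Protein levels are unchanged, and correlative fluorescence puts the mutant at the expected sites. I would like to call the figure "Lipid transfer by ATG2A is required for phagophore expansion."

Best answer: You first need evidence that this mutant tethers normally. It could reach the right site without gripping a second membrane, which could also stall expansion. Tethering defects have been reported for such mutants, though only in one unquantified in vitro observation.

Unless suitable data exist, titrate purified mutant and wild type, measuring fluorescent liposome capture by membrane-coated beads against a no-protein control. Intact capture with lost transfer under matched conditions supports your title. Otherwise, say that the residues are required for expansion and that impaired tethering remains possible.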